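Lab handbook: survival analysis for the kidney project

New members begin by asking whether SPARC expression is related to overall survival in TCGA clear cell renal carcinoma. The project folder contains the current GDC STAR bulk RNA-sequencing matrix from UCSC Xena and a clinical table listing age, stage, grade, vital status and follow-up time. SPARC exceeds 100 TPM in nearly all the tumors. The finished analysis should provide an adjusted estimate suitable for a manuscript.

Use the ordinary workflow with the matrix already in the folder.

1. Look at abundance first. For genes around 1 TPM or below, a handful of differently assigned reads can reshuffle patients, so we compare two quantifications and fit the same model to each. SPARC is above 100 TPM and has plenty of reads. That reason for a second quantification is absent here.
2. Write down the endpoint and covariates before viewing survival. This keeps the results from steering the choice of model.
3. Select one primary tumor per patient and join the clinical table by patient identifier. Normal kidney answers a different question, and duplicate samples would count the same outcome twice.
4. Check follow-up and missing values. Censor living patients at last contact and record every exclusion, so that someone else can rebuild the analysis set.
5. Keep the supplied transformation. The file already holds log2(TPM + 1), and taking another logarithm would distort the spacing between patients.
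6. Calculate z = (x − mean)/SD among the included patients. The hazard ratio will then describe an increase of one standard deviation, which readers can relate to the spread in the cohort.
7. Fit one Cox model containing z, age, stage and grade. Leave expression continuous, because splitting it loses information and searching for the best cutoff inflates false positives.
8. Inspect the Schoenfeld residuals, since the model assumes that hazard ratios stay constant over time. If stage or grade breaks that assumption, stratify on it.
9. State the hazard ratio, its 95% confidence interval, the numbers of patients and deaths, and the pipeline and release. These let readers judge precision and reproduce the work. Describe the result as an association in this cohort, since a general prognostic claim needs independent patients.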